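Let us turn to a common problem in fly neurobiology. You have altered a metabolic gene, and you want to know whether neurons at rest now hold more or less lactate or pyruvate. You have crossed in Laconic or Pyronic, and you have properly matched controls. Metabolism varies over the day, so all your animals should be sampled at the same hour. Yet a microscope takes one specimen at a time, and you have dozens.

Most of you would insist on living brains, reasoning that fixative lets metabolites escape and crosslinks the sensor. Yet relative differences remain readable after brief cold fixation, perhaps because the sensor is held in its conformation. So you can collect now and image later.

Dissect in PBS, quickly and with equal delays. Use ice-cold 4% paraformaldehyde for 30 to 45 minutes, timed identically throughout. Rinse, mount in one medium, excite near 458 nm, and unmix the background. Divide acceptor by donor emission for each compartment of each brain. Remember that binding lowers FRET, so a higher ratio means less metabolite.

Now convince yourself. Brains bathed in 40 mM lactate before fixation should show lower Laconic ratios than PBS controls. Compartments with little of your enzyme should stay unchanged. For a benchmark, knock down Ldh: in γ lobes, the Laconic ratio should rise and the Pyronic ratio fall, suggesting that these neurons make their resting lactate.

The evidence is confined to adult mushroom bodies, so revalidate elsewhere, and keep live imaging for dynamics.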